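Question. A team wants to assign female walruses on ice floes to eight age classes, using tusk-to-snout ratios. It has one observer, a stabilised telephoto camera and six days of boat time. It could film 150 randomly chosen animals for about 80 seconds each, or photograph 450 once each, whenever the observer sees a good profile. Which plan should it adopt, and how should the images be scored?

Model answer. Both plans infer the length of an object whose orientation nobody controls. A camera records true length multiplied by the cosine of the tilt out of the image plane. Since a cosine cannot exceed one, this error has a single direction. A larger sample reduces scatter but leaves such a bias intact.

The object here is the tusk, and an observer can easily accept a slightly rolled head as a good profile. A 20-degree tilt removes 6% of the length, enough to turn a side-view ratio of 1.65 into 1.55 and move a female from 10–15 years to 6–9. The 450 photographs would give a more precise estimate of a distribution that is too young.

The team should film, because an apparently good still often foreshortens the tusk, and neighbouring frames are what expose it. For each animal, the scorer should compare frames throughout the clip and measure the one with the tusk closest to perpendicular to the line of sight. On a subsample, the first acceptable frame should be scored too. For each initial class, the team should report the proportion reassigned and the mean signed change, with a bootstrap interval. Roughly a third of fine assignments may move, but only about 5% of broad ones, so unstable classes should be pooled, if necessary to 0–2, 3–5 and 6+ years.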